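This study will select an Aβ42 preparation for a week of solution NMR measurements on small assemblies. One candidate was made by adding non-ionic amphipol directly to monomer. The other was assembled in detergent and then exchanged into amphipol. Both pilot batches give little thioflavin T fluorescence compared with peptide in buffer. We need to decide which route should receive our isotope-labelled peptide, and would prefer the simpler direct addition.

The choice will rest on imaging, because similar fluorescence can conceal opposite states. Direct addition can yield abundant fibrils, which would be largely invisible to solution NMR and would waste the labelled peptide. Trapping oligomers already formed in detergent can keep them free of fibrils. Polymer coating may explain the weak dye response, but this is unproven and the observations cover few conditions.

Once the buffer control has formed fibrils, we will examine it, both age-matched candidates, and amphipol alone by negative-stain electron microscopy. Peptide samples will be diluted to about 15 μM, adsorbed to glow-discharged carbon grids for one minute, and stained with 0.75% uranyl formate. Any candidate with abundant fibrils across several fields will be rejected, however dim it is.

A candidate without fibrils will proceed to size exclusion chromatography and limited proteolysis, since spheres on a grid might be empty polymer. We expect to choose the detergent route, but will commit labelled material only after these checks, repeated on a pilot aged for a week.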